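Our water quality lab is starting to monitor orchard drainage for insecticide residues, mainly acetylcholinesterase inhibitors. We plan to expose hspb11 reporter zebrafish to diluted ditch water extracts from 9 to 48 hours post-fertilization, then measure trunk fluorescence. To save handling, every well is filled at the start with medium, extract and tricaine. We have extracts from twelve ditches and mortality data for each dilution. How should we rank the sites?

The tricaine that goes in at the start could make a contaminated ditch look clean. These inhibitors overexcite muscle, and that activity appears to be what the reporter detects. Anesthesia removes a response that can otherwise reach roughly threefold. Even induction by mild heat disappears if tricaine is present for the heating hour.

Leave it out of the exposure medium, give the embryos room to twitch, and add it only for imaging. First, test a known inhibitor against solvent, each with and without tricaine, at 20–30 embryos per group. Confirm that the inhibitor increases movement in the unanesthetized fish. Calculate fold induction as the treated mean divided by the solvent mean under the same anesthetic condition. It should rise without tricaine and stay around one with it. Repeat this with an active extract, since mixtures may behave differently.

Then rank sites by the concentration that reaches a threshold above control scatter, such as 1.5-fold. Allow for bell-shaped curves, and compare that concentration with the lethal ones. A negative sample may still contain compounds that impair movement without overexciting muscle.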